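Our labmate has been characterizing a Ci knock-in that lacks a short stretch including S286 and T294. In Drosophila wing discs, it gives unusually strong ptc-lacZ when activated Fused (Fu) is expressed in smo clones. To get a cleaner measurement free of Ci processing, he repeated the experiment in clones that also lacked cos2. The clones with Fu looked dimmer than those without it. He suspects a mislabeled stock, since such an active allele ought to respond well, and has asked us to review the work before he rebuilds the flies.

Data like these arise when a Ci variant has lost a cluster of Fu sites and Cos2 is absent. Fu still roughly doubles wild-type Ci activity in that background, but it fails to stimulate such variants and often lowers their activity by a third or more. Hyperactive deletions are no exception, because one deletion can both relieve inhibition and remove activating sites. Cos2 probably helps Fu activate Ci through the remaining sites. Removing it therefore changes the response he hoped to measure more cleanly, and his stock may be perfectly good.

He should take these steps before rebuilding anything.

1. Map the deletion against all reported sites, including S218, S286/T294, S1230 and S1382. The lost pair predicts a fall or no change without Cos2, despite the sites retained.
2. Keep the knock-in as the only Ci source, and include dose-matched wild-type Ci in every background.
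3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may already be near maximal in cos2 clones, although a ceiling alone would not explain a fall.
4. Run smo and smo cos2 clones side by side, with and without Fu. Divide clone intensity by the anterior-posterior border intensity of wild-type discs from the same experiment. Subtract activity without Fu from activity with it, and test two-sided.
5. Confirm that wild-type Ci rises without Cos2, which shows that the kinase works there.
6. Stain full-length Ci to separate abundance from activity. Score anterior Engrailed, because the reporter can saturate and Engrailed can repress ci.
7. Compare the variant's border with and without Fu kinase activity, since the reversal does not predict normal signaling.

The evidence for this reversal is narrow, resting on membrane-tethered Fu, and its cause is unknown. He needs S286/T294 point mutants before blaming those residues.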